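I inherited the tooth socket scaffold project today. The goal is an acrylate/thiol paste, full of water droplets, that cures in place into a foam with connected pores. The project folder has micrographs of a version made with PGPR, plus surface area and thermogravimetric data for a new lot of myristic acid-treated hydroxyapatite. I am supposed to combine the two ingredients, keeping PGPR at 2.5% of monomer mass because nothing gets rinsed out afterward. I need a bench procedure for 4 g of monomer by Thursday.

My first instinct is to dissolve the PGPR in the resin with the powder, but that risks getting no stable emulsion, probably because surfactant changes particle wettability. Could I stir it in at the end? The emulsion should survive, but this small dose may barely penetrate the particle shells, leaving sealed pores. I will therefore add it with one water portion still to go. Most particles should be anchored by then, and the last water should offer it new surface.

First I will qualify the materials. I want resin around 6–7 cP and particles around 50 nm, with aggregates sieved out. The folder gives me what I need for coverage, which is fractional loss from 200 to 600 °C ÷ (acid molar mass × specific surface area). It should fall within 17–38 µmol/m².

Next I will reserve 0.10 g of my thiol and mix it with 0.10 g of PGPR. The remaining monomer gets initiator and 8.5 wt% hydroxyapatite, dispersed for 2.5 minutes at 2,500 rpm in the centrifugal mixer. After that I switch to shaking, since that machine may not work water into a particle-stabilized system.

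The aqueous phase will be 1% w/v calcium chloride, to slow ripening, at about 68% of total volume, divided among three tubes. I shake in tube one in 25-second bursts until no free water remains, and repeat with tube two. **Then the diluted PGPR goes in.** Tube three follows, and I shake to uniformity and cure.

This order rests on qualitative evidence from one redox-cured system, and other labs have had mixed outcomes. I will make matching batches with PGPR first and last, then inspect fracture faces for windows by SEM. Alizarin red will show whether mineral is exposed. I will keep the most open formulation that cells tolerate unextracted, remembering that windows alone do not prove cells can migrate inside.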